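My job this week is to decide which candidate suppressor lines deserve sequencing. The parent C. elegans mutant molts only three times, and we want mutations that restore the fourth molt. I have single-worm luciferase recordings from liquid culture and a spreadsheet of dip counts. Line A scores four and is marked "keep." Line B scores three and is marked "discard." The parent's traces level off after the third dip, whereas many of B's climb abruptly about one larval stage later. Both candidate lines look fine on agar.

Following the spreadsheet could make me throw away a real suppressor. B's climb sits where a restored fourth dip belongs. It might be bursting, but it might be a fourth molt in which the pharyngeal cuticle won't come away, and a dip counter would miss that. The healthy stock plates don't reassure me, because this defect can be confined to liquid.

I'll rerun B, stop after the climbs, and recover the worms with their well numbers, including any B animals with ordinary traces. Under DIC, I'll look for old cuticle anchored through the mouth plug or a partly torn-out pharynx, and separately for tissue pushed through the vulva. The trace pattern has been tied to anatomy in only one genotype, so I can't skip this.

If shedding failed, I'll list three completed molts plus one attempted, note the culture conditions, and send B for sequencing with A as a partial suppressor. If the worms burst, three is just a lower bound, and I'll retest on cdk-1 RNAi to block vulva formation, with an empty-vector control, before discarding anything.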